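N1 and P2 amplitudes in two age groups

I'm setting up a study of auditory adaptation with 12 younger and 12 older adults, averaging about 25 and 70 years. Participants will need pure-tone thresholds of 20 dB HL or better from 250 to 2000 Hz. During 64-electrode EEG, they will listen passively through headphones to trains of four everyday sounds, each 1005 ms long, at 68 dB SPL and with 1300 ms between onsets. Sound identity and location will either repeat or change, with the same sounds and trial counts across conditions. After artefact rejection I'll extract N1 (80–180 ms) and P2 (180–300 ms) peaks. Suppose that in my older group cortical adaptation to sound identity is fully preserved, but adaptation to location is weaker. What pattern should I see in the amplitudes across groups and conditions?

Your design measures adaptation as the difference between repeating and changing a feature. A repeated feature drives the same neurons and gives smaller responses later in the train, while a change recruits less adapted neurons and restores some amplitude. Weaker adaptation therefore means a smaller gap between repeat and change.

I did consider whether poorer hearing could produce your age difference. Your screen stops at 2000 Hz, and many 70-year-olds who pass will have some loss above that, which could alter overall amplitudes and blunt high-frequency location cues. However, 68 dB SPL is comfortably audible across the screened range, which carries much of the energy of everyday sounds and the interaural timing cues that dominate left-right localisation. The same sounds also appear in every condition, so reduced audibility should affect repeat and change similarly. To mimic a selective location deficit, hearing loss would have to make the positions hard to distinguish while sparing identity. That is unlikely with well-separated horizontal positions, though it would matter more for elevation or front-back contrasts.

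Overall N1 and P2 size can also differ with age for anatomical and neural reasons. A general scaling would alter both adaptation effects proportionally, so it would not explain a selective loss, and expressing amplitudes relative to the first sound will show it.

You should see the largest responses to the first sound in both groups. For later sounds, younger adults should show the smallest amplitudes when both features repeat, partial recovery when either changes, and generally the most when both change. Older adults should show a comparable identity effect but a smaller location effect, because their responses to repeated locations stay relatively large, closer to those for changing locations. That is an age-by-location interaction without a corresponding age-by-identity interaction. Look for it in both the N1 negativity and the P2 positivity, although it need not be equally strong in each.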